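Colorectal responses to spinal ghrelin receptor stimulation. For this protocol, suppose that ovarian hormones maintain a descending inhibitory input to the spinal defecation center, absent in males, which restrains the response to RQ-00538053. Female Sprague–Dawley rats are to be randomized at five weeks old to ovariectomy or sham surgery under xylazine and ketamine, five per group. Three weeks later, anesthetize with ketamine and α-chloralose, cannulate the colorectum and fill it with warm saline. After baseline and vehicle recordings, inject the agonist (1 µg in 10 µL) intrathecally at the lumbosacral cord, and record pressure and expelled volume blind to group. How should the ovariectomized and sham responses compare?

Your sham group shares the surgery, recovery, anesthesia and injection, so the main question is whether the groups will differ enough in descending inhibition by eight weeks of age. Three weeks could be too short if the pathway had to be rebuilt or had been permanently fixed earlier in development. But your premise is that ovarian hormones maintain it. Those hormones fall within days of ovariectomy, and the resulting changes in transmitters and receptors generally take days to a couple of weeks. You are also operating around puberty, so the ovariectomized rats will miss most of the cycling that the shams experience. Most of the inhibition would have to persist without hormonal support to hide the effect, which seems unlikely.

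One difference that won't cancel is body size, since ovariectomized rats may be roughly 10 to 20% heavier. However, the agonist is delivered locally, and the cord and its surrounding fluid change much less than body weight. Any dilution would be small and would work against the expected effect. Each rat's baseline and vehicle recordings should largely account for differences in resting colorectal activity.

Anesthesia also need not cancel, because suppressing descending inhibition would preferentially affect the shams. It would have to nearly silence that pathway to erase the contrast, though, and α-chloralose with ketamine preserves autonomic reflexes comparatively well.

I would expect the ovariectomized rats to show the larger, more male-like response to 1 µg of RQ-00538053, with more frequent propulsive pressure waves and more saline expelled above their baseline and vehicle values. The shams should respond weakly or barely at all, and vehicle should do little in either group. That would support ovarian restraint of the spinal response, although attributing it specifically to the descending input still rests on your premise.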